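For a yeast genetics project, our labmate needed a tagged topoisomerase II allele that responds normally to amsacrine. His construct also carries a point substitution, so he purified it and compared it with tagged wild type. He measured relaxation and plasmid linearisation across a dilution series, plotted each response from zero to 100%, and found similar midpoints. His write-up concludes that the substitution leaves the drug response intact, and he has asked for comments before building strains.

Replot the cleavage data as a percentage of input DNA and compare the net plateaus before building any strains. Stretching both curves to 100% makes an enzyme that barely responds look like one that responds fully. Amsacrine acts by trapping cleavage complexes, and their maximum amount can collapse while the cleavage midpoint stays put or falls. The relaxation result cannot settle the matter, since a drug can block catalysis while trapping little.

1. Verify that the reactions contained equal enzyme and DNA and that both titrations reached saturation. Compare drug-free activity, because a damaged preparation could imitate resistance.

2. Return to the original gels and quantify linear plasmid, the product of double-stranded breaks, relative to input. Include the lanes without amsacrine.

3. Fit each replicate to cleavage = baseline + A × c^h / (CC50^h + c^h). In this expression, c is amsacrine concentration, h is the Hill slope, and A is the net maximum. Give each enzyme its own baseline, since background cleavage can reach 10–15% and pass for a drug response.

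4. Report A(variant)/A(wild type) with its uncertainty across replicates. This is the comparison the write-up most needs. If A is small, give CC50 little weight, as its error may exceed its value.

5. Accept the allele as sensitive if both height and potency match wild type. A markedly reduced height, roughly fivefold or more as a loose guide, or a markedly higher CC50 supports biochemical resistance. There is no validated boundary, so describe lesser losses as partial responses.

If the unscaled data cannot be recovered, he should report retained potency and leave the classification open until he repeats the assay.

This behaviour is documented for only a few bacterial variants, and its frequency in yeast is unknown. He should confirm the call in otherwise identical strains with no wild-type TOP2 copy, which could mask resistance.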